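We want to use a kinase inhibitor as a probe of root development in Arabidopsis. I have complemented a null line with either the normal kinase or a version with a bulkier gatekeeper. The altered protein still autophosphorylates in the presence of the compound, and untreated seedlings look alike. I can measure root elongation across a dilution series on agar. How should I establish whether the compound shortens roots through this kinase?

Start by finding out how well the altered enzyme works. Normal roots can conceal a substantial loss of activity if a related kinase fills in. Should your probe inhibit that relative too, the seedlings may show no resistance, or extra sensitivity, and a simple comparison could wrongly dismiss your target.

1. Measure phosphorylation of a separate substrate without inhibitor, normalized to enzyme amount. Autophosphorylation can survive when substrate phosphorylation is lost, and ATP consumption cannot distinguish them. Try several substitutions and keep the resistant one nearest normal activity.

2. List paralogs and pathway kinases expressed in roots. Test your inhibitors against them, taking those with small gatekeepers first.

3. Run full dose ranges on the control and several independent mutant lines. Alongside your probe, the essential additions are a selective inhibitor of the suspected backup and a second target inhibitor that spares the backup and that the altered enzyme resists. Also include an unrelated root growth inhibitor.

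4. For each compound and independent experiment, calculate R = EC50(mutant)/EC50(control). Average the log ratios, compute their confidence interval, and transform back. Replicate enough to resolve a 1.5-fold shift.

5. Read the compounds together. An R clearly above one for target inhibitors alone supports your mechanism. An R below one for the probe and backup inhibitor, but not the other two, supports compensation. With a weakened enzyme, R near one is inconclusive, since another target may dominate or resistance and sensitization may cancel.

6. If the answer is ambiguous, measure substrate phosphorylation in treated roots and test whether restoring full kinase activity removes the hypersensitivity. Unchanged backup transcript levels do not rule compensation out.

The extra controls matter less if your variant proves fully active or gives strong, specific resistance. Evidence for this kind of compensation is narrow and indirect, so step 6 is your check that it applies in plants. Finding it would show that the comparison is confounded, leaving the probe's action in normal roots still to be established.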